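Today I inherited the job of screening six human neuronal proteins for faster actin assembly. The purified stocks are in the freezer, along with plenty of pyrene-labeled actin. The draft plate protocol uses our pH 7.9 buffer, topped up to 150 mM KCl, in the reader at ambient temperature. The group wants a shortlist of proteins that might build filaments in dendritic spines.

I could lose real hits this way. Salt weakens electrostatic binding, and this protocol omits the warmth and lower pH that help actin assemble. I'll start at 37 °C, pH 7.0 and 100 mM KCl together, setting the pH warm, and divide maximum slopes by matched actin-only slopes. Each protein also gets a run at 25 mM KCl, pH 7.8 and 20 °C to look for activity under permissive conditions. Recovery on warming and lowering pH is established only for activated talin-vinculin, so I can't assume these six will follow.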